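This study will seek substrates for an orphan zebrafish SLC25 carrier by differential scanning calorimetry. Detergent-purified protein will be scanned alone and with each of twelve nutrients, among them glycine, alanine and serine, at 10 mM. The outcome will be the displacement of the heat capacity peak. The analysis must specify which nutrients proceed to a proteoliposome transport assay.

Advancement will depend on selectivity across proteins. Glycine and alanine at 10 to 50 mM stabilize carriers with unrelated substrates, so, whatever the physical basis, a small significant displacement alone cannot establish recognition.

Initial hits and glycine will be rescanned in triplicate at 10 and 50 mM on the orphan and three family members with known, unrelated substrates, matching buffer, detergent and lipid. Each displacement will be measured from that protein's nutrient-free peak, and proteins compared within each concentration. Nutrients whose effect is confined to the orphan or clearly greater there will proceed. If none qualifies, we will report no convincing candidate and expand the library.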